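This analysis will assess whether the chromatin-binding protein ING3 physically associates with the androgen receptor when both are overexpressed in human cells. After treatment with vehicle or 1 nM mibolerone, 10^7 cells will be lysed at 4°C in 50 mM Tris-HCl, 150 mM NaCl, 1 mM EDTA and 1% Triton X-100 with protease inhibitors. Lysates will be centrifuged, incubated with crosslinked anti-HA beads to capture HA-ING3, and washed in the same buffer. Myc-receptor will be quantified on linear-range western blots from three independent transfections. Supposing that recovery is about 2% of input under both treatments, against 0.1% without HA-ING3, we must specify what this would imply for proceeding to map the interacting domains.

Recovery of 2% against 0.1% is a twentyfold enrichment, so binding to the beads explains little of the signal.

Because both proteins bind chromatin, DNA could bridge them. Roughly 60–100 µg of DNA is present in 10^7 cells, but this lysis involves no sonication, and EDTA suppresses the nucleases that would release fragments. Nearly all chromatin should therefore pellet. At roughly a million receptors per cell, the sample contains about 17 pmol, of which 0.3 pmol is recovered. If 1% of the DNA remained soluble, it would carry roughly 5–8 pmol of nucleosomes, so quantity alone does not exclude bridging. However, both proteins would have to occupy the same fragments and remain there through washing. Androgen also promotes receptor binding to chromatin, so bridging should tend to increase with mibolerone. Equal recovery makes it an unlikely main explanation.

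Ligand could also run short. Ten millilitres of 1 nM mibolerone supplies 10 pmol, comparable to the estimated receptor amount, so occupancy may be incomplete. This could soften a hormone effect, but cannot explain away the association seen with vehicle.

The result would support a specific association between the overexpressed proteins that does not require added androgen, and domain mapping should proceed. The 2% signal leaves enough range to detect severalfold losses in truncations, normalised to their expression and bait capture. An ethidium bromide lane is an inexpensive addition, particularly if binding maps to the receptor's DNA-binding domain. The mapped regions would be those required for association, while direct contact would need purified proteins to establish.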